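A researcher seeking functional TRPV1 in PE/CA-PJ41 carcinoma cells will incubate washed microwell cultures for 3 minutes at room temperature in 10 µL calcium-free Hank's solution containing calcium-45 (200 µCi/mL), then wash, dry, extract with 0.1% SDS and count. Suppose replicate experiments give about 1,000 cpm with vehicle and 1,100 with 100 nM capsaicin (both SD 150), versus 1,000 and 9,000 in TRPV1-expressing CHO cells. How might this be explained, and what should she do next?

Calcium-45 on plastic or in resting cells could hide a response, so the background is worth sizing first. It is 1,000 cpm in both lines, and the CHO signal rises 8,000 above it. The carcinoma increment is about 1% of that and smaller than the scatter. Background could conceal a few hundred counts, but nothing approaching the CHO response, and the positive control shows that the capsaicin, tracer and washes work.

The more relevant limit is that this assay was built around sensory neurons and transfected cells, which have abundant surface channels and retain the incoming calcium, largely in mitochondria, through washing. Carcinoma cells should also sequester calcium, so complete loss of a large signal is unlikely. They may, however, have few channels, or hold them in the endoplasmic reticulum, where opening releases unlabelled calcium. Also, 100 nM capsaicin may be submaximal, which matters if channels are scarce.

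The likeliest explanation is that PE/CA-PJ41 cells have little or no functional TRPV1 at the plasma membrane, and she can report no detectable capsaicin-evoked uptake under these conditions. Next, I would run capsaicin up to about 10 µM, with and without a TRPV1 antagonist, and include ionomycin to confirm that these cells can accumulate and retain tracer. Fura-2 imaging with and without external calcium would reveal rare responders or store release, while qPCR and a validated immunoblot would show whether the channel is expressed at all. Responses appearing only at much higher doses and resisting the antagonist should not be attributed to TRPV1.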